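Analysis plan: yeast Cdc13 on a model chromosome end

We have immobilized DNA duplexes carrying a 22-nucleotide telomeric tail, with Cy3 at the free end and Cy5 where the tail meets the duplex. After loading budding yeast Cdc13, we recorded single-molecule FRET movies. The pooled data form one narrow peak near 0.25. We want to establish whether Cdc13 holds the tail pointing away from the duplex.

A narrow, low peak arises whenever the dyes stay apart, whether the tail is extended or its tip visits duplex sites away from Cy5. Because E = 1/[1 + (r/R0)^6], with R0 near 5.4 nm, just 2 nm separates efficiencies of 0.4 and 0.9. Moving Cy5 four or five base pairs carries it about 1.5 nm along the helix and almost to the opposite face.

We will therefore proceed as follows.

1. We will keep Cy3 fixed and compare Cy5 at the junction and about four and eight base pairs inside, under identical conditions.
2. We will measure bare and bound baselines for each construct.
3. We will inspect hundreds of traces per position, using frames of 100 ms or shorter, and report the fraction with excursions.
4. We will compare distributions from dynamic traces and take kinetics from the widest reproducible range.
5. We will require excursions to survive washout and be independent of protein concentration, and binding to resist competitor DNA.

Support for this approach comes from one other protein in vitro, so Cdc13 may prove quiet everywhere.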